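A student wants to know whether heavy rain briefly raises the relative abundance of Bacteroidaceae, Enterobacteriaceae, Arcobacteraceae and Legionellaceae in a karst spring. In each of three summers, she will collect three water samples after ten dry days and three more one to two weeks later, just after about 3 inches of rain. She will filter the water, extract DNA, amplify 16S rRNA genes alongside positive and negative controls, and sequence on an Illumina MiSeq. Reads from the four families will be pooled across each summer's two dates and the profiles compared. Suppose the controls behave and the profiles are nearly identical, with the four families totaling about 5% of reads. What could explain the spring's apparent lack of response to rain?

Cells washed into the spring must first be present when the bottle is filled. Karst pulses can pass within hours to days, so sampling could miss one, although collection just after three inches of rain makes some capture likely. Filtration, extraction and PCR then recover taxa unevenly, but these biases apply to both dates and are unlikely to erase a large rise in all four families.

The decisive loss occurs after sequencing. Pooling combines each summer's dry and wet reads, so every resulting profile contains both conditions. Comparing those profiles tests differences among summers. At equal sequencing depth, 1% before rain and 9% afterward gives 5%, exactly as 5% on both dates does. A ninefold response repeated each year could therefore produce nearly identical profiles, with all controls behaving properly.

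The apparent lack of response is thus best explained by pooling, which removed the rain comparison. Whether the spring actually responded remains unknown. The student should return to the individually indexed samples, calculate each family's share of total reads, and compare wet with dry within each summer, treating the three storms as the independent events. If the dates were mixed before indexing, the retained extracts must be sequenced separately.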